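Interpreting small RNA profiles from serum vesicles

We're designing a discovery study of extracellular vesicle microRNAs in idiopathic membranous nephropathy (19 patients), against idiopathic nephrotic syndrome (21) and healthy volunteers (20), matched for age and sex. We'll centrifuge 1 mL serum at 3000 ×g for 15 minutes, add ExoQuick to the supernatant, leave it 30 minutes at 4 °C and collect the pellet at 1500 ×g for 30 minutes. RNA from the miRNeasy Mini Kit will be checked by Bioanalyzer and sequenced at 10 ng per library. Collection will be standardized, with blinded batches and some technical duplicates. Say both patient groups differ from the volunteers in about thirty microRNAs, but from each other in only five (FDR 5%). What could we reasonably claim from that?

ExoQuick collects lipoproteins and protein-bound RNA along with vesicles. Fragments of broken cells could join them, but the clearing spin removes cells and large debris, and standardized handling should leave similar remnants in every group, so these are unlikely to create the differences. Lipoproteins matter more, because nephrotic patients typically have much higher levels than volunteers. The thirty shared changes could therefore reflect hyperlipidaemia, protein loss or treatment, while comparing the two patient groups largely controls for nephrosis if severity and treatment are similar.

You could claim a shared nephrotic-associated microRNA profile in vesicle-enriched serum precipitates, plus five candidates for distinguishing membranous nephropathy that need validation in an independent cohort.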